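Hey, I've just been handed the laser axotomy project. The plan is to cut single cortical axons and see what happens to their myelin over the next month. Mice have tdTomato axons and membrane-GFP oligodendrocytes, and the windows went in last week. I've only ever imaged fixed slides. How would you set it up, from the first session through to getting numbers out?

I'd let the windows settle until three to four weeks after surgery, and spend the wait learning the two-photon with an experienced user and a practice mouse covered by your protocol. Use 1 to 1.5% isoflurane, eye ointment and a 37°C pad, keeping sessions around an hour.

At the first session, photograph the surface vessels as your map. With a 20× or 25× water objective, try 920 nm for GFP and 1040 nm for tdTomato, or about 980 nm for both. Take stacks through the top 100 µm at roughly 0.3 µm per pixel and 1 µm steps, using the lowest power that shows faint sheath membrane after axon loss in your practice mouse. Pick three to five well-separated myelinated axons per mouse, plus uncut controls, and repeat a week later to confirm stability.

Cut at a bare stretch, away from vessels and ideally at least 30 µm from the sheaths you'll measure. Start around 800 to 850 nm with a spot exposure of roughly 100 mW at the sample for 100 ms, increasing gradually, since thresholds vary between rigs. Bleaching mimics a cut but refills within minutes, whereas a real gap persists and its ends retract. If cuts fail, choose shallower axons before adding power. Make sham shots beside other axons to control for local burns.

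Reimage at 30 minutes, on days 1, 3 and 7, then weekly. Trace toward the soma where possible, since the disconnected side should degenerate while the proximal side often survives. Sheaths can outlast their axons, so always check both channels. Stay on the two-photon throughout, because these sheaths can become bright pieces joined by thin, dim membrane that confocal may miss, probably overstating myelin loss. At the end, perfuse and stain for MBP and Caspr.

Register the stacks in Fiji and trace each sheath with SNT, blinded where possible. Inspect apparent gaps in single slices with the contrast raised, and count bright pieces and their dim connections as one sheath. Subtract only shortened ends and signal-free gaps above a working cutoff of about 1.5 µm. Record each sheath's length, distance from the cut, side, axon status and fate at every visit. Compare length change and sheath survival, accounting for clustering within mice. Around six mice is a sensible pilot, but analyze the first one's early sessions before cutting the rest, so you discover untraceable stacks while you can still fix them.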